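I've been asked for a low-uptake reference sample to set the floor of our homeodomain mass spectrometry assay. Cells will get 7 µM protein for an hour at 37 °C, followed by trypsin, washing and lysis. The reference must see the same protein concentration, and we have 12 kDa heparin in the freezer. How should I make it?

Protein stuck to the outside would be the usual worry, but the trypsin deals with that.

I'm less comfortable about using a blocker that holds several targets at once. When such a molecule is scarce, it can collect its targets into clumps, and cells may swallow clumps more readily than single molecules.

Each of my chains holds about three homeodomains. A modest 10 µg/mL is only 0.83 µM heparin, or roughly eight proteins per chain. At that ratio uptake can rise severalfold, probably through endocytosis of aggregates, and trypsin can't reach what is already inside. My floor could sit above my samples. Yet low doses inhibit another cationic peptide, and labs differ, so arithmetic won't give me the direction.

I need heparin in excess, at one protein per chain or fewer, which means at least 84 µg/mL. I'll pilot 0, 3, 10, 25, 50, 100 and 200 µg/mL, unspun, with light scattering on protein alone and the 10 and 100 mixtures. Any rise caused by aggregates should turn into inhibition at 4 °C, against protein alone in the cold, and vanish with a 20-residue fragment. I'll take the reference dose from the fully inhibited end, probably 100 µg/mL.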